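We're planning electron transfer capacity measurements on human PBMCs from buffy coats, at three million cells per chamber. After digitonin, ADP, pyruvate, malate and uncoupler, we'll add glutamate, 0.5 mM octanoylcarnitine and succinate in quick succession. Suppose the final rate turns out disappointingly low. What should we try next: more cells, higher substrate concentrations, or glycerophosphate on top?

Best answer: All three ideas treat a low rate as a shortage of something. Yet a mixture assembled to leave nothing lacking can also contain something that interferes. When its components go in together, you see only their net effect, and adding more leaves the offender in place.

Your mixture has such a component. For reasons still unknown, 0.5 mM octanoylcarnitine can lower the uncoupled respiration of permeabilized PBMCs. Next to the succinate response, you could miss that and write off good cells as weak. The evidence is slim, so it may not explain your whole shortfall.

Try removing it first. Read capacity on pyruvate, malate, glutamate and succinate, with a fresh uncoupler titration once all four are present. In a pilot, then inject octanoylcarnitine into one chamber and vehicle into the other. Subtract antimycin-resistant consumption from the readings just before and after, and compare the fractional losses. If it inhibits your cells, its drop should exceed the vehicle's. Should you also want fatty acid oxidation, give it a separate, coupled run, measuring how far octanoylcarnitine followed by cytochrome c raises flux above that on ADP and 0.1 mM malate.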